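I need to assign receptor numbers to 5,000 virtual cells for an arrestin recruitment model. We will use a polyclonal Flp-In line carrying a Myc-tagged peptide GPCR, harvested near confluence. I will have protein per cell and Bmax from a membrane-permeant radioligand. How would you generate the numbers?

You are asking one population value to supply thousands of individual ones. It can set their sum, but equal shares and wildly unequal shares give that sum equally well. If your line contains empty cells, clustering everyone around the binding result will invent recruiters and shortchange the real ones.

Polyclonal Flp-In cells need not express like a clone, even though they share a locus and survive the same drug. Depending on the receptor, they can range from undetectable to very high, and the cause is unknown.

First take M = 0.602 × Bmax × P, in fmol/mg and picograms per cell. Because your ligand reaches internal receptor, stain permeabilised cells for Myc, alongside parental controls. Resample 5,000 background-corrected flow intensities, scaled to average M. Until you have those, run a narrow case beside mixtures with up to half the cells negative and expresser CVs up to 1.5, all at the same M.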